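An insect physiologist would naturally assume that more time in the cold means deeper dormancy. Yet in young female fruit flies held in cold, short days, yolk becomes rare around three weeks and then returns, probably because the arrest weakens. The general point is that a response can fade while its stimulus continues, so a late observation may understate what that stimulus can do.

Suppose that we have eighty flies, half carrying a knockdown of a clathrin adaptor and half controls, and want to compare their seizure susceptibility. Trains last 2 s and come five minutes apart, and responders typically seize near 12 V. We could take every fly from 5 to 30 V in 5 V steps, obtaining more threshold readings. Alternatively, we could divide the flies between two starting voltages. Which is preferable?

Under the first design, every strong stimulus arrives late in a course of stimulation, when responsiveness may have waned. The early trains stand where the early weeks of cold stood, and a fly unmoved by 30 V is like an ovary making yolk in the ninth week. Either could be mistaken for one that was never sensitive. The cases share only a pattern, however. Closer sampling reveals the course of dormancy, whereas closer voltage steps would add still more exposure.

Subthreshold trains can apparently protect flies from later seizures even with five-minute rests. The evidence is limited, but the effect seems to differ enough between genotypes to create false resistance, so non-seizing flies need not have high thresholds.

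Choose the second design. Randomly assign twenty of each genotype to the full ladder and twenty to 20, 25 and 30 V, stopping at the first seizure. Compare the fractions seizing under each schedule, remembering that these numbers reveal only large schedule effects. Report lower baseline susceptibility only if the resistance appears in both.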